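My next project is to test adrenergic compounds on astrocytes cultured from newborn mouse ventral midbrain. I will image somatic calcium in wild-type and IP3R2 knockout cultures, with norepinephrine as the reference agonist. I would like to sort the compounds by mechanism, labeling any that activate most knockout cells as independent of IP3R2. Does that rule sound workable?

Your rule could mislabel norepinephrine itself. In ventral tegmental area slices from young adult mice, it can activate most knockout somata, although their sustained signal reaches only about a third of the wild-type oscillation height. Newborn cultures may differ, so check yours.

Start by showing that norepinephrine activates your wild-type cells, as labs get conflicting results on that even in slices. Then run both genotypes side by side, holding the baseline at its pre-drug value. Sort the compounds by how much the deletion changes peak size, area and trace shape.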